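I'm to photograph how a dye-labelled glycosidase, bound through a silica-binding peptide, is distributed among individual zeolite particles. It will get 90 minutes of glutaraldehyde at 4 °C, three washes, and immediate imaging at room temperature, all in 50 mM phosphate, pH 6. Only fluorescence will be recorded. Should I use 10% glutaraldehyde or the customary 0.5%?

Inactivation needn't concern me, since I won't measure activity.

I will be rinsing a reversibly held layer, and a layer that slips leaves a different surface to measure. Cultured gut glands can detach in magnesium-free buffer, probably because their adhesion proteins need that ion. Likewise, an eluent removes much of this kind of enzyme after cold 0.5% crosslinking, and preventing that can take 10%.

But loss requires a liquid that defeats the attachment. Mine is pH 6 phosphate throughout, which the peptide withstands even without crosslinking.

I'll use 0.5%, which also spares me the large clumps that form at 10%. That means 2 µL of 25% stock in 98 µL of buffer, followed by the three washes and imaging.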